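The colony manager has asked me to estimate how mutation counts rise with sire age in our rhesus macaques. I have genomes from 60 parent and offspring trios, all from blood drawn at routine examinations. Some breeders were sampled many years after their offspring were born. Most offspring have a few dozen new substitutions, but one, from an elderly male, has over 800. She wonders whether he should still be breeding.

A parent's blood only stands in for its germline, and blood can lose DNA that sperm or eggs retain. If a deletion-bearing clone has overtaken either parent's blood, I could be counting inherited alleles as mutations. They would look convincing in the offspring, at about half the reads, and the parent's surviving chromosome could satisfy my depth threshold. Fitting the age curve now could let one animal distort the slope.

My first job is therefore a chromosome map of those 800 calls. A genome-wide spread would need another explanation. A single pileup sends me to both parents, since I shouldn't assume it's the sire. I'll compare their heterozygous-to-homozygous ratios in that interval with the colony's and search for leftover alternate reads, including at rejected sites.

Inbreeding also produces homozygous stretches, so if I'm unsure I'll ask for another tissue, which should be heterozygous if the loss is confined to blood. If loss is confirmed, I'll mask the interval, check the remainder against macaques with similarly aged parents, and fit the curve without this trio. A normal remainder gives me no mutational grounds for retiring him.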